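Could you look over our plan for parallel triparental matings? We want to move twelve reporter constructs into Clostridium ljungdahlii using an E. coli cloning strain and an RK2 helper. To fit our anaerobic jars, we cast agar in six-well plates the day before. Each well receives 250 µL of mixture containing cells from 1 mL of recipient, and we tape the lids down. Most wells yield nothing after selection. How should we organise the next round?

Change the moisture and the cell numbers first. Fresh agar in a taped well stays wet, whereas dry agar probably absorbs the suspension and holds the partners together. Also, with transfer at a few recipients per million, 1 mL leaves you very few chances. I would use ordinary Petri dishes for their larger absorbing area, even if that means several batches.

1. Pour rich, antibiotic-free medium with 1.5% agar. Keep the dishes inverted and unsealed at 37 °C for one to two days, or age them two weeks. Make them anaerobic before use.
2. For each construct, harvest about 40 mL of recipient at OD600 0.2–0.3, plus 40 mL of donor and 10 mL of helper at 0.2–0.5.
3. Give the E. coli a final wash in anaerobic medium and take them up in about 100 µL. Loosen the recipient pellet in its residual liquid and combine, staying as close to 100 µL as you can.
4. Spread and incubate anaerobically at 37 °C for 12–20 hours without tape or bags. The mixture must dry completely. Jars can trap humidity, so check this, and use a chamber incubator if surfaces stay wet.
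5. Scrape into 2–3 mL of medium and embed in selective medium containing 1.5% low-melting agarose at about 37 °C. New transconjugants can struggle on surfaces. Allow three to seven days.
6. Recover the plasmids into E. coli and digest them to confirm intact transfer.

Support for drying comes from a single strain and laboratory, so calibrate it with one construct. Split a mixture across fresh and dried agar at two volumes, with equal cell numbers and three replicates, and adopt whichever gives most transconjugants per recipient. Small spots that dry fully might also work, but that needs testing.

If yields remain poor, examine the replicon, favouring pCB102 over pIM13. Donor Dam and Dcm status matters little in this species.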